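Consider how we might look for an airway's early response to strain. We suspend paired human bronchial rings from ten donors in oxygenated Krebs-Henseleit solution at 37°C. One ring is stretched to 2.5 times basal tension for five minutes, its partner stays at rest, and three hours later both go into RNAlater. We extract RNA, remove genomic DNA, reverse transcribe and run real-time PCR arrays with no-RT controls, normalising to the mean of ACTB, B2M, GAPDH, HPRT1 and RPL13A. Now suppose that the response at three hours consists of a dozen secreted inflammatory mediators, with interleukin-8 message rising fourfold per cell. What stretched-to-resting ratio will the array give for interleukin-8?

I start with what the array measures, which is interleukin-8 message relative to five reference messages, compared between two rings from one donor. Differences in ring size, RNA yield and reverse transcription efficiency largely divide out. A fourfold rise per cell should therefore come through, provided the references stay steady per cell and the rings contain a similar mix of cells.

Could stretch move the references? ACTB can respond to mechanical signals, GAPDH to hypoxia and B2M to inflammatory signalling, so I should size that possibility. To erase the result, all five would have to rise about fourfold on average. If just one doubled, averaging their Ct values would shift the normaliser by a fifth of a cycle, giving a ratio of about 3.5. But the response I am supposing consists of a dozen secreted mediators, and none of these references belongs to that group. Nor should a dozen induced messages appreciably change total RNA, and any dilution would affect target and references alike.

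I also wonder whether dissection and three hours in the bath induce interleukin-8 on their own. They may well, but both partners receive that handling, and the fourfold rise is already defined against the resting ring. Stretch could shed some epithelium and alter the cell mix, though the loss would need to be substantial to distort a fourfold change, and I have no reason to expect that from this brief load. Isolated rings also have no circulation to recruit new leukocytes.

I expect the array to give a stretched-to-resting ratio of about 4. With amplification near full efficiency, the normalised interleukin-8 Ct will be about two cycles lower in the stretched ring, a ΔΔCt of about −2, with individual donors scattered around that value.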